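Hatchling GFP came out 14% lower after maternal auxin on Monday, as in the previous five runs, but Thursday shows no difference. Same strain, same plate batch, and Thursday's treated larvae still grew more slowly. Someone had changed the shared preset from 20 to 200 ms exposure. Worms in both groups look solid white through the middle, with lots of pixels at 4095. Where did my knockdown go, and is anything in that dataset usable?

Your knockdown is very probably still there, hidden by saturation. A 12-bit camera stops counting at 4095, and the tenfold longer exposure pushed both groups to that ceiling, so brighter and dimmer worms read alike. The slower growth also suggests that the auxin worked.

Thursday's whole-worm GFP values can't be recovered. Dividing by ten won't restore clipped pixels, and dropping those pixels biases the comparison by removing more signal from brighter animals. If the same anatomical region, such as the tail, is unsaturated in every worm, you could compare it as a rough check, but don't pool it with the other runs. Record the fluorescence as excluded for saturation, rather than as a failed replicate.

Growth rates, counts and timing are still usable. Take sizes from brightfield if you can, since overexposure inflates fluorescence outlines. If you filmed repeatedly at 200 ms, compare the controls' growth with earlier runs in case the extra light slowed them.

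With six consistent runs, you only need to repeat this if you want GFP and growth from the same animals. Use fresh hatchlings, as Thursday's have since made new protein. Go back to 20 ms, check that gain, binning and illumination match Monday's metadata, and keep the brightest control pixels below about 3000. Save your own copy of the preset, too.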